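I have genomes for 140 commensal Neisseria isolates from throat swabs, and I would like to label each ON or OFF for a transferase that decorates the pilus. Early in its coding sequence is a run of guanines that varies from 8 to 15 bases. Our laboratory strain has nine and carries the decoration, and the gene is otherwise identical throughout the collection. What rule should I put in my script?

Call only nine ON, and label twelve and fifteen "in frame, function unresolved". Lengths whose difference from nine is not divisible by three are frameshifted and OFF. Twelve and fifteen add amino acids, and even one extra glycine can abolish activity. That evidence comes from a single enzyme, so test yours. Assay several independent isolates per unresolved length beside active and frameshifted controls, rechecking the tract and confirming that pilin is present. Consistent decoration means ON, and consistent absence means OFF. Meanwhile, keep both lengths out of the ON count.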